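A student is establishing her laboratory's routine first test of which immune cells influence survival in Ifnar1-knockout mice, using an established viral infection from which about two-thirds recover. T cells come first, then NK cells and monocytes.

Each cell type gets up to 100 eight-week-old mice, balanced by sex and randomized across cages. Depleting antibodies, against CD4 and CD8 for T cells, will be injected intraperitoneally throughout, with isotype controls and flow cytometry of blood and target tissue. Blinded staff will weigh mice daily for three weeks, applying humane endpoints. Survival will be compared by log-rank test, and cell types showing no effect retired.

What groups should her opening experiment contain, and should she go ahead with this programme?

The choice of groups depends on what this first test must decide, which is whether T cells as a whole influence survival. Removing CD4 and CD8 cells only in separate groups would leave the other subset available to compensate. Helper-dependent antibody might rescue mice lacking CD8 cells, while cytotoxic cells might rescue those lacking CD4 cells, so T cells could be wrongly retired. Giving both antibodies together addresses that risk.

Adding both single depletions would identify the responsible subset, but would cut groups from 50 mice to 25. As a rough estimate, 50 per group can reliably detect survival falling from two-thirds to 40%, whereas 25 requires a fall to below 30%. That extra power is attractive, but would an unchanged result after combined depletion justify retiring T cells? It would only if removing both subsets must matter at least as much as removing either. T cells can damage infected tissue and restrain each other as well as clear virus. One subset left alone might therefore cause injury without controlling infection, while mice lacking both escape that injury and survive about as often as controls. The effects need not cancel exactly, only enough to fall below detection, and daily weights would not reveal what either single depletion would have done. Results differ among infection models, and in some combined depletion is the most harmful, so she has to check which pattern hers follows. Since a negative result ends the inquiry, that check cannot wait for a positive one.

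She should go ahead with four concurrent infected groups of about 25 mice: isotype control, anti-CD4, anti-CD8 and both antibodies. Her planned tissue cytometry will verify depletion, and each group should be compared with control, correcting for three tests. Because these numbers reliably detect only large effects, she should retire T cells only if the confidence intervals for all three depletions exclude an effect worth pursuing.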